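A hasty reader, dear student, would conclude that N-type channels keep calcium out of dendrites, since blocking them raises the signal. They actually admit calcium, but also activate potassium channels that cut the voltage spike short. Block them, and the spike widens, letting more in by other routes.

Honey misleads in the opposite direction. Researchers add catalase to destroy peroxide, and credit peroxide with the antibacterial activity lost. Yet catalase can also weaken methylglyoxal, another antibacterial ingredient, by an unsettled mechanism, which inflates peroxide's share.

Both subtractions contain two effects under one name. Now to your project.

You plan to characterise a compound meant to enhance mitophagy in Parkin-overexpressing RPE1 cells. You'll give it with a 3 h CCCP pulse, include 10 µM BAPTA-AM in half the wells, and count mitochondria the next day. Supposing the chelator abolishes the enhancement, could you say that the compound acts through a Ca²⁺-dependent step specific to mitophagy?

Your chelator corresponds to catalase, and general autophagy to methylglyoxal: a second contributor that pushes the outcome the same way. Expect honey's error, then, an overestimate. With disposal stalled, almost any enhancer would fail, and you could assign yours the wrong mechanism.

At 10 µM, BAPTA-AM does suppress general autophagic flux in these cells, so you couldn't make that claim. Nor can you disable the second process first, as one can with potassium channels, because clearance needs it. Lower the dose instead. Try 5 µM, which still inhibits clearance without measurably reducing flux, alongside 2.5 and 10 µM. Under each treatment, subtract LC3-II without bafilomycin from LC3-II after 2 h with 200 nM. Test your compound where this difference stays close to the chelator-free control.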